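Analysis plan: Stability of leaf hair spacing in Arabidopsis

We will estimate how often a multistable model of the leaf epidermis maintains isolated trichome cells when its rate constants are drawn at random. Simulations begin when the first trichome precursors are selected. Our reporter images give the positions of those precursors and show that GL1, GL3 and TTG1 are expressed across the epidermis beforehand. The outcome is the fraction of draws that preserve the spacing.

The customary start, seeding precursors and zeroing everything else, would force GL1, GL3 and TTG1 to accumulate from nothing. That artificial transient can switch cell fates and reject draws capable of holding the spacing.

For every draw, we will instead isolate the early regulators in one cell, omit later signals, set their derivatives to zero and solve with a root finder. These levels will initialize all cells known to express them before precursors are seeded. Zero starts can lower success several-fold, but the size is model-dependent, so we will report both starts on identical draws.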